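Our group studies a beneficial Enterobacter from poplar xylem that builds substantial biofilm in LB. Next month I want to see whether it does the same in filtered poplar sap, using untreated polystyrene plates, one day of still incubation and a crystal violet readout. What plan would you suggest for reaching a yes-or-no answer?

Accept strong biofilm in sap as a yes, but don't accept weak staining as a no, because bare labware may be limiting. In that case, compare plain glass with carboxymethyl cellulose–dopamine-coated glass in sap, subtracting a stained cell-free blank from each.

This coating gives one Ralstonia strain about sixfold more coverage in tomato sap. Its value for your organism and sap is unproven, as is its use on polystyrene. Move to coated glass if your corrected coverage increases. Failing that, check nutrients, time and flow.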